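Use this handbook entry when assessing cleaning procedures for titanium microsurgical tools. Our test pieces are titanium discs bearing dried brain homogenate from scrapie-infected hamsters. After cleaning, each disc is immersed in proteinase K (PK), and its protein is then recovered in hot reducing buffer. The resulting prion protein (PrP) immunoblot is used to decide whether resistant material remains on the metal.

Most people first look for bands shifted down 6–8 kDa. On steel, however, resistant PrP digested in place can simply weaken at its starting positions. That evidence comes from one mouse-adapted strain, so establish how hamster PrP behaves on titanium.

1. Prepare uninfected discs identically, because they reveal whether adsorption alone protects normal PrP.
2. Blot both disc types with and without PK, using a core antibody. Both need clear undigested signal, since losing a barely visible band proves little.
3. Digest both free homogenates alongside them. Uninfected material should vanish and infected material should shift, confirming that the enzyme works.
4. Start at 25 µg/mL PK for 30 minutes at 37°C, and titrate until uninfected discs clear. Until then, survival on infected discs is ambiguous.
5. Score remaining PrP on infected discs as resistant at either position, because demanding a shift could miss contamination.
6. Compare cleaned discs with water-treated and sodium hydroxide-treated discs to gauge removal. Reserve infectivity claims for a bioassay, since a blot can miss infectious residue.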